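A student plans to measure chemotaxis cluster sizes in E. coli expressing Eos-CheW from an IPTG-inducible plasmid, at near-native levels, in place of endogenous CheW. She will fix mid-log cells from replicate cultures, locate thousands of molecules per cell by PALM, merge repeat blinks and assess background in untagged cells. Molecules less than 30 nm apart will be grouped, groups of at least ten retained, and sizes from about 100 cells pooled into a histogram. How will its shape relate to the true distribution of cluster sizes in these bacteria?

Pooling deserves a thought, because cells with different characteristic cluster sizes could produce a broad histogram that none has individually. That would require narrow distributions within cells and large differences between them. Here, a single cell typically contains both large polar arrays and small lateral clusters, spanning a range much wider than the likely variation in expression. Pooling may stretch the tail but is unlikely to create the shape, and she can check by splitting cells by total count.

Counting is also imperfect. Some Eos molecules never become detectable, which scales sizes down and drops some small clusters below ten. However, CheW spacing in arrays is well under 30 nm, so moderate losses should rarely fragment them. Replacing endogenous CheW avoids dilution by untagged protein, and blink merging limits overcounting.

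The histogram should therefore broadly reproduce the true population distribution above the cutoff, most likely with many small clusters and a long tail of large ones. Sizes will be in detected CheW molecules, somewhat below true numbers, and the bins nearest ten will be least reliable. It will say nothing about the smaller groups she excluded.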